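Whole-cell recording measures current through a cell's ion channels while a pipette controls the solution inside. Overexpressed TRPM6/TRPM7 channels reportedly tolerate magnesium-ATP in that solution, yet native channels in mouse placental stem cells are substantially inhibited. The reason is unresolved, but trusting the overexpressed version means overlooking real regulation.

Fluorescent tagging is meant to reveal where proteins go. In Dictyostelium amoebae, overproducing a tagged protein can turn a short visit to the centrosome, the cell's microtubule organiser, into apparent permanent residence. Both methods can miss a natural change when a component is unnaturally plentiful.

**Exercise**

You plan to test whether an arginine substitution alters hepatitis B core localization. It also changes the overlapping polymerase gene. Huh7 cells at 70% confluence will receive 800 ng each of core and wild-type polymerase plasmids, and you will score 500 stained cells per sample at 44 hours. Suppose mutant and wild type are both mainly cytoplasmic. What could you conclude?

**Solution**

The design seeks a difference while providing one protein in bulk, a condition under which differences often fade. Polymerase corresponds to the overproduced channel or tagged protein, and nuclear accumulation to the behaviour that goes unseen. The cases share a pattern without necessarily sharing a mechanism, and here the surplus belongs to a partner of the protein observed, so it is the partner that needs reducing.

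Experience with this system supplies the direction: added polymerase tends to hold core in the cytoplasm. You could therefore conclude little, since a mildly nuclear mutant might give the same picture as an ineffective substitution.

Use polymerase plasmid at less than one-fifth of the core plasmid's mass. For 1,600 ng altogether, try 200 ng plus 1,400 ng. Establish wild type's distribution with the same dose, time and antibody, because it too can be nuclear early or at low expression, and compare protein levels by blotting. As the ratio is only a guide, check the mutant without added polymerase before calling it cytoplasmic.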